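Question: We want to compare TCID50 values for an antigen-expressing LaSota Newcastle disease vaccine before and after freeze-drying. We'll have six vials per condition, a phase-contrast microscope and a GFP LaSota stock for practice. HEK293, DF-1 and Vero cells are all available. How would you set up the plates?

Best answer: You'll be inferring infection from appearance, which takes an additional step. When a signal needs two things, failure of either looks the same. A protein attached to DNA, for instance, can seem to block a helicase's travel when it probably only hampers loading.

For you, infection without obvious damage would pass for absent virus, and usable vials could seem spent. Vaccine constructs may round just a few HEK293 cells and leave DF-1 looking untouched. Visibility varies with construct and medium, so don't choose cells using your GFP stock.

Seed 15,000 adherent Vero cells per well in serum-free VP-SFM. Next day, add dilutions with 1 µg/mL TPCK-trypsin. Score aggregates and monolayer disruption on days 4 and 7, using undried vaccine and trypsin-matched mocks as references.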